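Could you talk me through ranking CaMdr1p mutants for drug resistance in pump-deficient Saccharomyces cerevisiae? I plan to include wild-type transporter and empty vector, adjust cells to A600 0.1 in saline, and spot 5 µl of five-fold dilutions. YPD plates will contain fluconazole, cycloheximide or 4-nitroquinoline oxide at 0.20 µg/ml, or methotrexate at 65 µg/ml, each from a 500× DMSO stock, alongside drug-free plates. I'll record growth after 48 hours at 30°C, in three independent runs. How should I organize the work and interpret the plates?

Let's first check whether solvent could pass for drug sensitivity. A 500× stock leaves 0.2% DMSO, while yeast generally needs a few percent before growth suffers appreciably. We are roughly tenfold below that, and every strain gets the same exposure, so it should not affect the ranking. We can simply include 0.2% DMSO in the drug-free plates.

Then we ask whether single concentrations give us a useful window. The fluconazole dose is low for ordinary yeast, and rich medium softens methotrexate's effect, but a pump-deficient host is hypersensitive and the methotrexate dose is substantial. These are reasonable starting conditions, and our controls test them directly: wild-type transporter should grow several dilutions further than empty vector. We would adjust a drug only if those two failed to separate. Mutants that match wild type at one dose remain tied, since milder defects may need a higher dose to show.

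We can go ahead as planned. We prepare 0.1 mg/ml stocks of fluconazole, cycloheximide and 4-nitroquinoline oxide and 32.5 mg/ml methotrexate, add them to agar cooled to about 50 to 55°C, and protect the light-sensitive plates. For each run, we take fresh cultures at a similar growth stage and spot the same five or six dilutions onto all plates, with both controls on every plate. The A600 0.1 spot holds roughly 5,000 to 15,000 cells.

At 48 hours, we photograph the plates and score the last dilution with clear growth relative to that strain's drug-free series. For each drug, we group mutants as wild-type-like, intermediate or vector-like, trusting reproducible differences and treating a single dilution step as marginal. Sensitivity to all four drugs suggests a general loss of function, which needs an expression and localization check before we blame transport itself. Sensitivity to only some suggests altered substrate handling, provided those are not simply the most stringent plates.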